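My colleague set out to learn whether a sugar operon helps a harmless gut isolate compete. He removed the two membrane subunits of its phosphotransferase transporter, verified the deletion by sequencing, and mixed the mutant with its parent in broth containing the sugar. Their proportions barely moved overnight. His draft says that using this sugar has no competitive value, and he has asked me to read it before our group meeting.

The conclusion is premature, because sequencing shows only that the genes are gone. Another phosphotransferase system could be supplying the intact enzymes, and two strains that both eat the sugar may well tie.

He can check by giving washed mutant cells the sugar as their only carbon source, with the parent and carbon-free cultures alongside. He should wait three days, since slow use can take two to show.

If the mutant grows, his next deletion should remove the earliest enzyme that belongs only to this pathway and has no likely stand-in elsewhere in the genome. That strain should fail the same growth test, grow normally on glucose, and recover when complemented.

An enzyme block may make the sugar harmful, possibly through accumulated sugar phosphate. He should therefore calculate R, the area under the broth growth curve with sugar divided by the area without. Allowing for replicate scatter, values above one suggest continued use and values below one indicate inhibition. If it is inhibited, he should seek a dose that helps the parent and spares the mutant before competing them again. Failing that, the draft must attribute any disadvantage to lost nutrition and sensitivity together.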